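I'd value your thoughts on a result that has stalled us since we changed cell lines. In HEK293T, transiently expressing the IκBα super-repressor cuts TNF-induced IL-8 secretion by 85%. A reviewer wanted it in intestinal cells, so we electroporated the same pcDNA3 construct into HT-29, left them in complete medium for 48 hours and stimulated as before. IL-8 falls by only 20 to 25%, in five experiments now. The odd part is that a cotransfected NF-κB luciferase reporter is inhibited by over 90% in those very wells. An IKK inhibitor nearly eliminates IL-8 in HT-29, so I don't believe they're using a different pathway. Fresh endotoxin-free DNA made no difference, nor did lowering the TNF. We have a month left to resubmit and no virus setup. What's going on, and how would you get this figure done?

Most likely, only about a quarter of your HT-29 cells are transfected. Luciferase comes only from cells that took up DNA, which also received the super-repressor, whereas IL-8 comes from the whole well. HEK293T cells transfect well enough to hide that difference.

Check this week by electroporating with GFP and counting positives. Also stain p65 after 30 minutes of TNF, which should leave it cytoplasmic in green cells cotransfected with the super-repressor and nuclear in their neighbors. Meanwhile, book the sorter.

1. Sorting is my first choice. Cotransfect super-repressor or empty vector with GFP at about 4:1, and sort live green cells at 24 hours. Plate 30,000 to 50,000 per well in a 96-well plate, rest overnight, change the medium and stimulate as before. Start with 5 to 10 million cells per construct, and use Accutase and a strainer because HT-29 cells clump. Keep the GFP-negative fraction as an internal control.
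2. If you only have an analyzer, stimulate for 4 to 6 hours with brefeldin A, then stain intracellular IL-8. Compare GFP-positive cells between constructs. This measures production, so pair it with your IKK inhibitor secretion data.
3. Without flow cytometry, cotransfect a puromycin resistance plasmid and select from 24 hours for two to three days, using a dose that kills untransfected cells in that time. Wash, replate equal numbers and stimulate the next day.
4. G418 stable lines would take too much of your month, but pcDNA3 carries neo, so brief selection is worth a pilot. In electroporated RBL-2H3 cells, 0.6 mg/mL G418 from 24 to 48 hours can be enough to enrich transfectants. HT-29 may respond more slowly, and your low starting fraction will probably limit purity, so try several doses with a neo-carrying GFP plasmid. If most survivors are green, select super-repressor and empty vector identically, then wash and replate as above, checking that the controls still respond to TNF.

Use week one for the pilot and the next two for three independent experiments, leaving one spare. Include unstimulated wells, since sorting or selection can raise basal IL-8, normalize to viable cell number, and blot for IκBα in the enriched cells.

Order RELA siRNA now as a fallback, because siRNA usually reaches far more cells than plasmid does. Together with the inhibitor and reporter results, it should address the reviewer's underlying question.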